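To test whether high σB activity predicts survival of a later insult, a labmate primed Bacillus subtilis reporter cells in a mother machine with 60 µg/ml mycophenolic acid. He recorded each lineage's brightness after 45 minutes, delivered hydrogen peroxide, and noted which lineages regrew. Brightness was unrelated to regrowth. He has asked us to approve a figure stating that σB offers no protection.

Hold the figure, because the peroxide arrived when induction had scarcely begun. Unlike the brief response to 40 µM CCCP, half-maximal near 20 minutes, this treatment takes roughly 190 minutes to rise halfway and remains elevated. His predictor was therefore mostly baseline variation.

He should follow priming alone for ten hours or more, then schedule peroxide where the trace levels off, provisionally 6–8 hours after drug arrival. Each lineage's predictor should be its mean over the last four to six pre-challenge plateau frames, minus baseline. Only then should he relate brightness to survival.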